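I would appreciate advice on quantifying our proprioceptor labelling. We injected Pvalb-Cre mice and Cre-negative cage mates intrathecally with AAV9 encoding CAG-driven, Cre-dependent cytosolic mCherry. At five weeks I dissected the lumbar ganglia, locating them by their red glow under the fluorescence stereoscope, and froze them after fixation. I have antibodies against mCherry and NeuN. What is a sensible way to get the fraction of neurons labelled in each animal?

Your two antibodies are all you need. I would advise differently for a scarce protein, such as a fluorescent tag fused to GluCl and delivered by this route. Staining can then leave expressing and non-expressing neurons overlapping in intensity, so the count is better made by amplified in situ hybridisation against a negative-probe baseline. Your mCherry is free in the cytosol and abundant enough to light up whole ganglia, so that difficulty does not apply.

Stain sections spaced far enough apart to avoid meeting the same neuron twice. Acquire every image with the same settings, avoiding saturation. Select NeuN-positive profiles with a visible nucleus, which reduces the overcounting of large cells, and apply one background-based mCherry threshold throughout. The labelled fraction is the number above threshold divided by the number selected, with roughly 300 or more selected per animal.

Put the injected cage mates through the same analysis to estimate Cre-independent expression. Finally, look at soma sizes, because proprioceptors should lie mainly towards the large end.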